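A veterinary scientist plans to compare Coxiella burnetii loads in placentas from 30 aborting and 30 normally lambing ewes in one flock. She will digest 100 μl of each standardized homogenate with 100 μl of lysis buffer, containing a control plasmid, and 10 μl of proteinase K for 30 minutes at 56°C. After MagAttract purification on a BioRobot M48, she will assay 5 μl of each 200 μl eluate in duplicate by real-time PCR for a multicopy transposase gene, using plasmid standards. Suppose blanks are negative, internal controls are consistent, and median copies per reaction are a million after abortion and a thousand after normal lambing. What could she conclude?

The obvious reading is that placentas from aborting ewes carry roughly a thousand times more C. burnetii DNA than those from normal lambings.

Robotic extraction could recover less DNA than manual columns, but both groups go through the same process, so a proportional loss would leave their ratio unchanged. To create this gap, recovery would have to be about a thousandfold worse in the normal placentas, which the consistent internal controls argue strongly against. Bead saturation in heavily infected samples would narrow the gap, and both medians are far above the detection limit, so missing a few weak positives would not matter.

The reading therefore holds. She can conclude that abortion in this flock is associated with a median placental load about three orders of magnitude higher, which supports C. burnetii as a cause, while normally lambing ewes also carry it. Since each reaction samples one fortieth of the eluate, the medians correspond to about 40 million and 40,000 recovered target copies per 100 μl of homogenate, with multiple copies representing each bacterium.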